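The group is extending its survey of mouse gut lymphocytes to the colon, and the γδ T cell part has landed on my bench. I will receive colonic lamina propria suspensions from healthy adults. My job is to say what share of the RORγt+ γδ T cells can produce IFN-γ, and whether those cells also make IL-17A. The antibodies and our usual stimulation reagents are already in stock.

I should pilot an IL-23 priming step before settling on a stimulus. In the small intestine, these cells yield almost no IFN-γ with PMA/ionomycin alone, and IL-12 reveals fewer producers than IL-23, chiefly by missing cells that also make IL-17. That ranking has modest support even there, and I cannot assume it holds in colon.

I will therefore divide each suspension among mouse IL-23 (40 ng/mL), IL-12 (20 ng/mL) and plain complete medium for 3 hours at 37°C, withholding monensin. All three then receive PMA (50 ng/mL), ionomycin (750 ng/mL) and GolgiStop (1 µL/mL) for 3.5 hours more. A fourth aliquot gets GolgiStop alone.

After a cold PBS wash come viability and surface stains, followed by intracellular RORγt, IFN-γ and IL-17A. I will add Tbet, since the small intestinal response depends on it.

My total is double plus single IFN-γ producers as a percentage of live RORγt+ γδ T cells, minus the fourth aliquot's value. I will list both subsets by stimulus. If everything is blank, I will check Tbet and IL-23 activity before interpreting it.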